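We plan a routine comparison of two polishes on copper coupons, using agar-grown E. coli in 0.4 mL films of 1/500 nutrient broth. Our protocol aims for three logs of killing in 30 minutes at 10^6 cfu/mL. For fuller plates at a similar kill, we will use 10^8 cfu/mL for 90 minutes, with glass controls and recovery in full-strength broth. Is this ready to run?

You have paired a larger load with a longer treatment, as though the extra cells will use up the agent. That can happen with a dose delivered once. When the source remains present and can replace what is consumed, the proportion killed may hardly depend on the load, and the extra time simply kills more.

Your coupons may act this way, possibly by releasing ions continuously as well as killing on contact. Tripling the exposure could leave both sets of plates empty, giving you two lower bounds and no comparison.

I would change the timing before you start. On metallic copper, agar-grown E. coli can undergo about the same log reduction across 10^5 to 10^9 cfu/mL. Thirty minutes at 10^8 should then leave around 40,000 survivors instead of 400, which already gives you fuller plates. Stay with agar, since cells from liquid culture die less readily.

Because experience elsewhere is mixed, first run 10^6, 10^7 and 10^8 cfu/mL together for 30 minutes on both polishes, using three independent cultures. Don't substitute old low-density data, as the mean reduction can move by a log between runs. If the kill then needs adjusting, choose the new exposure from a time course on fresh coupons.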